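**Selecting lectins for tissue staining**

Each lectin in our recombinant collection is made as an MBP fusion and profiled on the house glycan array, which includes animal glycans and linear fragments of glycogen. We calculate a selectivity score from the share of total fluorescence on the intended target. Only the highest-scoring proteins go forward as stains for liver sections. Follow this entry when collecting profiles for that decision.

1. **Bind in 10 mM maltotriose.** Tag binding to glycogen fragments falsely lowers selectivity. Maltose at 10 mM can leave maltotriose and longer spots lit, although that exceeds its Kd 10,000-fold. Maltotriose binds MBP approximately six times more strongly.
2. **Wash with 1 mM maltotriose throughout.** This discourages rebinding.
3. **Score only once competitor blanks an MBP-only control.** These concentrations rest on sparse evidence.
4. **Recheck finalists without MBP or competitor.** Maltotriose can hide a lectin's own α-glucan binding, which matters in glycogen-rich liver.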